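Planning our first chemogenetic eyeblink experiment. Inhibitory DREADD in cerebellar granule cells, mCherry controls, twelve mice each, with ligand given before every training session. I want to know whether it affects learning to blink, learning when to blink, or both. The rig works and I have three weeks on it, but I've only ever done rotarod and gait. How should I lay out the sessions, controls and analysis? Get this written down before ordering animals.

I would train at one interval, then shift it, to test acquisition and timing separately. Finish surgery and allow three to four weeks for expression before your rig time.

- On days 1 to 3, habituate to head fixation and injections.
- On days 4 to 14, give 90 paired and 10 cue-only trials daily, about 15 seconds apart, with a light cue and a 30 ms puff starting at 250 ms.
- On day 15, test without ligand, starting with cue-only trials. Immediate responding suggests the drug was masking learning.
- On days 16 to 21, resume ligand and move the puff to 450 ms.

Give both groups ligand, for example deschloroclozapine at 0.1 mg/kg intraperitoneally 15 minutes beforehand. Balance sexes, run blind, and add a few puff-only trials to check the reflex. Record running too, since locomotion improves conditioning.

For learning, analyze amplitude and response probability, counting closures above 10% before the puff and excluding startles. For timing, use peak latency on cue-only trials and its shift. Fit mixed models with mouse as a random effect.

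Small random lid movements also pass 10% and form more of a poor learner's responses, which can mimic bad timing. Include each trial's amplitude in the main timing model, and plot amplitude against latency to spot them and check that the groups overlap in size. Report the unadjusted result too, since adjustment can hide an effect on both size and timing. Mice that never learn can't answer the timing question.

Before ordering the full cohort, confirm expression in lobule simplex on the trained side in two or three mice. Granule cells are hard to transduce, so you may need a Cre-dependent DREADD mouse line.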